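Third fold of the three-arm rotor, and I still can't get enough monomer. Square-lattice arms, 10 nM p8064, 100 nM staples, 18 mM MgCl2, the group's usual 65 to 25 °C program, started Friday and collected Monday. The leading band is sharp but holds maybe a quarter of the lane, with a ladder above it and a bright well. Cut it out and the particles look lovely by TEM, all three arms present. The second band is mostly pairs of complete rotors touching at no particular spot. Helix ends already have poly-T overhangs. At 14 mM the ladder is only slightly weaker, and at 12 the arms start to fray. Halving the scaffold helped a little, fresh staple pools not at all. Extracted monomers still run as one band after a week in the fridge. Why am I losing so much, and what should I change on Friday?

My best bet is that the weekend program is costing you the monomer. Even complex designs can fold within hours over a few degrees, and finished rotors then seem to stick together while kept warm in the folding mix. That fits your intact rotors joined at random spots. Poly-T ends make stacking unlikely, and you have already found the magnesium limit.

On Friday, keep 10 nM scaffold, 100 nM staples and 18 mM MgCl2, and screen shorter folds:

- Heat to 67 °C for 15 minutes, step from 65 to 58 °C at 30 minutes per degree, and cool straight to 4 °C. Square-lattice arms can fold this high.
- In case yours fold lower, denature likewise, hold tubes across a 46 to 58 °C gradient for about three hours, and cool quickly.
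- Run your usual program as the control, refrigerating the other tubes as they finish.

Compare monomer as a fraction of the whole lane, including the well, and check the winner by TEM, since short folds can leave arms unfinished.

With a temperature-controlled fluorometer, you can find the window by light scattering. Set excitation and detection to 350 nm and cool the mix from 67 °C in 1 °C steps of 30 minutes. Program only the steps where intensity rises strongly, holding each long enough to plateau.

The other candidate is reversible sticking in the concentrated folding mix, which your dilute extracted monomers might escape. To distinguish them before Friday, dilute some crude fold fivefold in folding buffer, warm it to 40 °C for 30 minutes, and run it beside an equal mass of untreated sample. If the ladder collapses, add that step before purification. If it survives, the links are probably base paired or entangled and need preventing during the fold.

If no program helps, look at the design. Long unpaired scaffold loops at the hub or tips can pair between rotors, so cover them with extra staples. Staples with two long binding domains are also plausible bridges, and rebreaking them to have one may help.

Meanwhile, you can fold a larger volume at 5 nM scaffold and purify by gel extraction or a glycerol gradient. Do that before any PEG precipitation, which brings the multimers down too.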